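Does seeing the same thing repeatedly make it normal? A genetic line used to light up fly neurons can apparently stunt their branches, possibly because it is toxic to them. Examining more brains from that line simply reproduces the defect. A tool shared by every specimen can leave a mark that passes for natural biology.

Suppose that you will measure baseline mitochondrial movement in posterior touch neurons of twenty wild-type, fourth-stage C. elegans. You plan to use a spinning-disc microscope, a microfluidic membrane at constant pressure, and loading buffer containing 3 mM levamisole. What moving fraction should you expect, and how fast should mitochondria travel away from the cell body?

Here too, all specimens receive something that can act on living neurons, so consistent results could conceal a consistent distortion.

| Role | Fly | Worm |
|---|---|---|
| Aid to observation | Labelling line | Levamisole |
| Supposedly normal trait | Branch extent | Transport |
| Independent check | Another line | Drug-free restraint |

Your baseline would really be a treated value. The fly case cannot tell you which way it errs, and guessing that everything decreases would mislead you.

Expect roughly 40% of mitochondria to move, about double the fraction in the same device without levamisole. Outward speed will probably err the other way, since it is roughly 0.3 μm/s with levamisole on agarose, against 0.4 in the drug-free device. These figures rest on limited evidence, and the mechanism is unknown.

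For the baseline, leave levamisole out of the buffer. To measure its effect in your hands, compare device alone, drug alone and both, with about 15 larvae each. Report fraction and speed separately, and never pool treated and untreated animals.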